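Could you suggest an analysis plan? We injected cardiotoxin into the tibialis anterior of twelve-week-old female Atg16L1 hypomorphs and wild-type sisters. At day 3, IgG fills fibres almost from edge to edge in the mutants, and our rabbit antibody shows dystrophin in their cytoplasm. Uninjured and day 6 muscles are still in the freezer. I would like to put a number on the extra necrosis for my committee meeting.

Many of those fibres may be alive, because neither IgG entry nor internalised dystrophin proves death. Cut your uninjured muscles to establish each genotype's normal fibre size, then score blind. Call positives leaky if they are normally sized and shaped, peripherally nucleated and free of surrounding infiltrate. Reserve necrotic for infiltrated, typically misshapen positives, and report each as a percentage of all fibres.

Next, section day 6, since survival is not firmly established. Full-sized fibres with peripheral nuclei and dystrophin back at the membrane support it. Small, centrally nucleated replacements indicate death.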